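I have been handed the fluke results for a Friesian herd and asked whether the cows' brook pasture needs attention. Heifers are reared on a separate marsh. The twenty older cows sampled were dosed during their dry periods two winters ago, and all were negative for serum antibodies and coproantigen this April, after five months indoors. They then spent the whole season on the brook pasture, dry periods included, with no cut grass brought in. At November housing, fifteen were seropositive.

The natural first move is to attribute the positives to the field these cows have just left. I only need to ask whether they could have carried the infection onto it.

That happens when heifers pick up fluke and are never cleared. A few survivors can apparently keep many of them seropositive well into adult life, and the marsh would be a plausible source. However, these cows were dosed, and in April both their blood and their faeces were negative. Five months indoors was ample time for any infection from the previous autumn to show. Their antibodies are new, so the ordinary reading holds, and I have no need for an age profile or another season of observation.

My plan is as follows.

1. I will match the ear tags between April and November and confirm that the assay controls passed, as I would for any paired results.

2. I will report transmission on the brook pasture this season. The cows grazed nowhere else and received no outside grass.

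3. I will walk the field for wet margins, poached hollows and leaking troughs, and recommend fencing or drainage. Failing to find snails would not change my conclusion.

4. I will agree treatment for the adult herd with the farm's vet, allowing for the fluke stages each product kills and its restrictions in dairy cattle.

5. If the vet wants faecal confirmation before dosing, I will schedule it for later in winter. Coproantigen takes six to eight weeks to appear and eggs take longer, so sampling now could miss autumn infections.

6. I will track bulk milk antibodies over the coming seasons to judge progress.

These samples say nothing about current risk on the marsh, so the heifers remain a separate question. On the question I was asked, I can reply today that the brook pasture needs attention.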